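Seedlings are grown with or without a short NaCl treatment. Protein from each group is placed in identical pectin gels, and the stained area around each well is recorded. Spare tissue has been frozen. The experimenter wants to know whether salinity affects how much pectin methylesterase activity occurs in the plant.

1. Would equal areas rule out an effect? No. Salt appears to stimulate existing enzyme without raising its abundance, and extraction erases the ionic difference between the groups.
2. How can that stimulation be detected? Extract with 500 mM KCl, avoiding NaCl, and load equal portions of each extract into gels supplemented with water or 100 mM NaCl. Look for larger halos with salt.
3. What would suggest that it also happens in the plant? Wall pectin from treated seedlings should be less methylesterified, giving a stronger 2F4 antibody signal on dot blots loaded with equal sugar.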